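Picture two pieces of tooth enamel, one coated with a peptide that guides crystal growth and one bare. In a heavily supersaturated bath, both acquire the same messy deposit, probably from spontaneous precipitation. You'd call the coating useless, although it works in a gentler medium.

Or picture quenching the fixative glutaraldehyde with a great excess of lysine hydrochloride. Colour develops slowly, and you'd call lysine sluggish. Yet less lysine is faster, probably because it brings less salt. Each time, we blame the material for what our own overdriving did. Let's try a biological case.

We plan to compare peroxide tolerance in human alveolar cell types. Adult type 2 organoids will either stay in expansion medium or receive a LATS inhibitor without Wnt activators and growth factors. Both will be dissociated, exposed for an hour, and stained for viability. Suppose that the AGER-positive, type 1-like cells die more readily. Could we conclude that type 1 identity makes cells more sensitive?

Notice that only one group gets the all-out treatment, our version of the rich bath or surplus lysine. Withdrawal plus LATS inhibition can leave organoids unhealthy and very hard to take apart intact. We don't know why, but the cells may be injured before meeting peroxide, exaggerating their sensitivity. So the conclusion wouldn't follow.

Instead, put the inhibitor into complete expansion medium, where AGER is induced without any withdrawal. Start with 10 µM TRULI for seven days. Digestion may still take thirty minutes, so pipette and inspect every four. You'll get a mixed culture, letting you compare AGER-positive and type 2 cells from the same digest, with a peroxide-free control. Limit your conclusion to the largely transitional cells that this method supplies.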